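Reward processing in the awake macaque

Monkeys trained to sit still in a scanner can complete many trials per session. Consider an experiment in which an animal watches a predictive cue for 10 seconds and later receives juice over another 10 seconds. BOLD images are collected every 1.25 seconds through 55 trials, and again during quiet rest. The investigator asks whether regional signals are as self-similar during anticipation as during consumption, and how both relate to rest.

A hurried analyst might join the cue periods, find a higher Hurst exponent than in the continuous recording, and conclude that anticipation resembles rest. Yet joining brief task epochs tends by itself to raise the exponent towards that of segmented rest. Meaningful contrasts require equivalent processing.

Collect eight images from each cue onset and link them sequentially into 440 points per region. Treat juice periods identically, and link 55 shuffled eight-image resting epochs. Integrate each mean-centred series, detrend it quadratically in windows of width s, and find the root-mean-square residual, F(s). After averaging F(s) over sessions, estimate the exponent as its log-log slope across small scales that are linear in every condition. This is detrended fluctuation analysis, and pointwise shuffling should bring its result to about 0.5.

Contrast cue, juice and segmented rest regionally, as global means can mask local differences. The values index short-scale structure only. Evidence for the upward shift is limited and may not transfer to monkeys, so check it by comparing linked and continuous recordings in each animal.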